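Dear colleague,

A Cre driver is meant to mark one cell type permanently. The mouse BCMA gene looks ideal, being confined to antibody-secreting cells in adults, yet its driver labels the entire body, probably through a brief burst in early embryos. An overlooked developmental stage can undo a marker's reputation, which brings me to your plan.

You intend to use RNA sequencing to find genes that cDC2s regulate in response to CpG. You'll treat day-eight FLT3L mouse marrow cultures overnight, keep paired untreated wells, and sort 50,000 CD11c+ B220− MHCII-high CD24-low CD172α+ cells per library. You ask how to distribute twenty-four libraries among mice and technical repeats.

That depends on whether each library holds one cell type. Your gate, like BCMA, takes in more than its name promises, although here the earlier stage is still present and can be sorted away. About half the untreated gate can be CD115+ CX3CR1+ precursors, good at antigen capture, poor at priming and rich in macrophage-like transcripts. Overnight CpG depletes them, so their genes would appear repressed in cDC2s. More replicates would only make that mistake more significant.

Spend the libraries on defined subsets. Stain cold for CD115, CX3CR1 and CD83, and take CD115− CX3CR1− cells as cDC2s, split into CD83+ mature and CD83− immature fractions. Yields permitting, six mice, two conditions and two fractions make twenty-four, without technical repeats. Compare like fractions within each mouse, and report the frequencies of both, and of precursors, in every condition.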